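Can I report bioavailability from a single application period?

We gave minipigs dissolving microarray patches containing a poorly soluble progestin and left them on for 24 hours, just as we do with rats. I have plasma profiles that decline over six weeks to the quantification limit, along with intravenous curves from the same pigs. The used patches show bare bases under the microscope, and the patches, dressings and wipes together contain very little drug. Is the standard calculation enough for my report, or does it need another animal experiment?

Calculate F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose) for each pig, with AUC meaning the area under its plasma curve. Your existing experiment supports that calculation.

Borrowing a rat wear time causes trouble when drug-rich, poorly soluble tips are still attached at removal. Living minipig skin can take days to release such tips, and peeling the patch off sooner leaves hardly any depot. You would then expect visible needles, most of the load still on the patch, and plasma drug that vanished soon afterward.

Your patches came off the live animals bare and nearly empty, and exposure continued for weeks. The tips had evidently separated within 24 hours, so there is no reason to repeat the work with longer wear.

Integrate the curves as usual, state how much area was extrapolated, and report individual values with their spread. Keep load minus residual as an upper limit, because leaving the patch does not guarantee absorption. If you saved the application sites, assay them for unabsorbed drug.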